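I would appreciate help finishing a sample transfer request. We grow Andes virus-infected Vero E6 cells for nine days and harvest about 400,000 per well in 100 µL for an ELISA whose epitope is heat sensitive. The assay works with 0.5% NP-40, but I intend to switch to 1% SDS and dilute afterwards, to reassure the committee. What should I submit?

Keep the NP-40 and allow 30 minutes. Although SDS denatures more strongly, expect it to leave unheated hantavirus-infected cells infectious, whatever it does to free virions. NP-40 has only limited support, so submit your own evidence from infected wells at your maximum cell count in 100 µL. Dilute and ultrafilter twice at 100 kDa, grow the retained material on fresh cells for 7–9 days or longer, and assay the supernatant for immunostained plaques. Saline-treated infected cells and spiked, processed mock lysate must yield virus. No treated replicate may do so.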